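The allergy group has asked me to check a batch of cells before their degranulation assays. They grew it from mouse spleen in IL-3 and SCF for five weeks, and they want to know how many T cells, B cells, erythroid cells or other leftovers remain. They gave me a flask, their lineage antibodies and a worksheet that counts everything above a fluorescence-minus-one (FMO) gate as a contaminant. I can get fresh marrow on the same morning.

This flask should be mostly mast cells, and that changes which control I need. Mast cells bind antibodies nonspecifically, apparently through their granules, so I cannot count on Fc block. An FMO shows autofluorescence and spillover but no binding by the omitted antibodies. If four fifths of the cells were mast cells and half crossed its gate, I would report 40 percentage points of contamination that does not exist.

First, I will give FcεRIα its own channel and make sure CD11b and Gr-1 are included for myeloid cells.

Next, I will titrate heparin, looking for the lowest dose that brings isotype staining close to the FMO without dimming true positives in fresh marrow.

I then need a full stain, a lineage FMO and an isotype tube. That last tube gets the whole panel, with each lineage antibody swapped for a control of the same isotype, fluorochrome and concentration. All three receive heparin with Fc block before staining. A second isotype tube goes without heparin.

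The decisive step is placing the boundary above the dim population in the heparin-treated isotype tube, starting at its 99.5th percentile. If I cannot get heparin, I will still gate on isotypes.

To size the artifact, I will take the percentage of isotype-stained cells above the FMO boundary and subtract the FMO's own percentage. Those events should be mainly FcεRIα-positive and should decline with heparin. If not, I will look at dead cells, excess antibody and compensation.

Finally, I will confirm that fresh marrow positives clear my boundary and check any other dim channel with its own isotype. My report will list lineage-negative cells with and without FcεRIα separately.

The evidence is qualitative and comes from marrow cultures, and neither the titration nor the percentile is validated. My own checks must show whether this carries over to spleen.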